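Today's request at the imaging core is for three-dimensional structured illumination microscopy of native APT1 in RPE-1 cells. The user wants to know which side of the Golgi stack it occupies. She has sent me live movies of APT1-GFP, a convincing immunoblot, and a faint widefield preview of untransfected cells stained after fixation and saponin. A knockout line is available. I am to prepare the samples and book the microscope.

An antibody image records only the epitopes that the antibody can reach, whatever the microscope's resolution. Endogenous APT1 can be invisible after mild permeabilization, probably through masking, so her preview may be pure background. Reconstructing it could give me persuasive speckles with no meaning.

I also doubt the premise. GFP is about as large as APT1 and seems to drive the Golgi and surface pattern. Without it, the protein is largely mitochondrial. I must not adjust conditions until they match her movies.

So my effort goes into denaturing retrieval, in place of saponin. I will grow cells on high-precision glass and fix them in 3% paraformaldehyde at 37°C for 20 minutes. Next come three PBS rinses, 10 minutes in 50 mM ammonium chloride, and three further rinses.

The decisive part is a 30-minute soak in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0, presumably at room temperature, followed by 5 minutes at 95°C. I need enough buffer to keep the glass covered. Once it cools, I will rinse at least three times in room-temperature PBS and block overnight at 4°C in PBS with 0.5% BSA. Primary and secondary antibodies each get 30 minutes at room temperature, with three rinses after each.

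Other groups' experience is mixed, so a pilot comes before the booking. I will put parental and knockout cells through retrieval and through 5 minutes of 0.1% Triton, then use the preparation whose signal requires the gene. At this resolution damage will show, so I must check cell loss and whether TOM20 and GM130 still outline normal organelles.

I will warn her that soluble APT1 might wash out. For independent support, I will suggest blotting gradient-purified mitochondria, where APT1 should be enriched with TOM20 while tubulin and GM130 are depleted.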